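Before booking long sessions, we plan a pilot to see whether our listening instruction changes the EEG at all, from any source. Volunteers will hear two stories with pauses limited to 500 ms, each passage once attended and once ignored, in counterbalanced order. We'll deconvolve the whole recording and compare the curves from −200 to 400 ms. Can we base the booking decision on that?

Unequal stories would be the usual objection, but yours are identical across roles.

Your analysis can move slow activity to misleading lags, which matters whenever timing is used to identify a source. Half-second pauses evoke attention-dependent cortical responses, and deconvolution smears them through zero lag, where they resemble a brainstem effect. That is why a wave V comparison requires zeroing the EEG during either talker's long pauses.

The smear may well appear in your pilot. But any part of it that differs between conditions is itself an effect of your instruction, which is all you are asking about. It cannot turn an ineffective instruction into an effective one. Analyse the whole recording as planned, and book the sessions if the curves reliably differ.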